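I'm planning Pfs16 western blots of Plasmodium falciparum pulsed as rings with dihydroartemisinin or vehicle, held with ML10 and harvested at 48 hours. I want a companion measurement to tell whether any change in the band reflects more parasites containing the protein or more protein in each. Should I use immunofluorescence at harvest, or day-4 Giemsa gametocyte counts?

Best answer: An early differentiation marker in treated cells gives one pause, because cells can display it and go no further. Pancreatic progenitors grown from stem cells, for instance, can carry both standard identity proteins yet yield few insulin-making cells. Likewise, your pulse may raise Pfs16 positivity without detectably adding gametocytes.

That only misleads someone who infers development from the stain. You are asking which cells contain the protein, and a positive parasite contributes to your band whatever its eventual fate.

Use immunofluorescence on an aliquot of the harvested cultures. Keep exposure settings identical and unsaturated, and compare both the positive fraction and the signal per positive parasite.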